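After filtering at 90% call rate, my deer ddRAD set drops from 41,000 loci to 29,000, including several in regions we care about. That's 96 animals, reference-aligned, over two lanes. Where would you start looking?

I'd start with missingness per animal, although keeping 29,000 of 41,000 loci at 90% is healthy for ddRAD. With 96 animals, a locus fails once ten lack a call, so a handful of weak samples can use up most of that allowance.

1. Look for poor samples. Run vcftools with --missing-indv and --depth before the call rate filter, and plot missingness against read count. Remove clear outliers, often those above 30 to 50% missing, then refilter and see how many loci return. Top up good libraries that are short of reads, and re-extract degraded samples.

2. Compare lanes and library pools. Loci present in one pool and absent from another usually reflect shifted size selection, especially if their predicted fragment lengths sit near the edge of your window. More sequencing fixes a shallow lane, but a shifted window means remaking the pool or keeping only shared loci.

3. Check the upstream filters. Strict depth or genotype quality cutoffs create missing calls, and mapping quality filters remove repetitive regions. View your lost loci in IGV to see whether reads are absent or merely filtered. If they are present but shallow, use genotype likelihoods in ANGSD.

4. Split missingness by sex and population. Y loci will fail in females, and X loci have half the depth in males, so filter those separately. Absence in well-sequenced animals from one population suggests restriction site variation, which also makes some heterozygotes look homozygous. Treat those loci cautiously.

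If nothing stands out, carry on with the 29,000 for structure and relatedness. For your regions of interest, an 80% threshold is reasonable, provided missingness doesn't track batch or the groups being compared, and you report both thresholds. Check first whether retained loci nearby already cover those regions. If an essential site is missing in most animals, a targeted amplicon assay is a better investment than more ddRAD.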